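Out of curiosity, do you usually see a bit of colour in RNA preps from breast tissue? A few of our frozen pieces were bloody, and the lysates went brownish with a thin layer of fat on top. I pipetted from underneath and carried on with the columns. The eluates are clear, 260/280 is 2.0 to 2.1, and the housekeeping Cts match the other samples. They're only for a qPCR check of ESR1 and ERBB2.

Yes, that's normal for breast tissue. The brown colour comes from haem in the blood reacting with the lysis buffer, and the top layer is fat. Pipetting from underneath was the right move. Clear eluates, those ratios and matching housekeeping Cts give no reason to suspect carryover or inhibition, so go ahead with ESR1 and ERBB2 using your usual controls.

For future pieces that are especially bloody or fatty, two things can help:

1. Spin the homogenate for about three minutes at full speed and transfer the liquid between the fat and the pellet, which keeps the column from clogging.

2. If fat is reducing your yield, lyse in TRIzol or QIAzol, separate with chloroform and take the aqueous phase into the column protocol.

These preps don't need any further cleanup.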